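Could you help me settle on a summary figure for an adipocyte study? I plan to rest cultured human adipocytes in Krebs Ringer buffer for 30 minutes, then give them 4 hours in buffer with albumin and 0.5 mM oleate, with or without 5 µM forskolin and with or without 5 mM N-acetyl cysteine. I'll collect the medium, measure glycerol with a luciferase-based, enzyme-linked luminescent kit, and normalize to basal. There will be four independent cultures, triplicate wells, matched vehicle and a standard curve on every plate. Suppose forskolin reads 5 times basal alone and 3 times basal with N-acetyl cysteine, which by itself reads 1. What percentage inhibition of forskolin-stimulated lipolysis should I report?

Report 50% inhibition of forskolin-stimulated lipolysis, and state that this refers to the increase above basal.

Forskolin alone raises glycerol release from 1 to 5, an increase of 4 basal units. With N-acetyl cysteine present, it raises release from 1 to 3, an increase of 2. The inhibition is therefore (4 − 2)/4, or 50%. Comparing 3 directly with 5 gives 40%, but that is the reduction in total glycerol release, which includes a basal component that did not change.

With 5 mM of a thiol carried into an enzyme-linked luminescent assay, it is reasonable to ask whether the signal fell because the detection chemistry was inhibited. Your antioxidant-only wells address this, since they carry the same concentration into the assay. Suppression strong enough to turn 5 into 3 should also have turned 1 into about 0.6, and added background would have pushed it above 1. For interference to explain your numbers, it would have to spare the low readings or be almost exactly cancelled by an opposing effect. With basal glycerol in the range of your standard curve, that is unlikely, and I would read the decrease as reduced glycerol release.

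For the summary, convert luminescence to glycerol using each plate's standards, average the triplicate wells, and calculate the percentage inhibition separately for each culture. Report the mean of those four values with its standard deviation or confidence interval, using n = 4. In the figure, show all four conditions with the individual cultures as points, so readers can see that basal release was unaffected.

A suitable sentence would be: "N-acetyl cysteine (5 mM) inhibited the forskolin-stimulated increase in glycerol release by 50%, without changing basal release."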